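A few millimetres of fat lie between a cyclist's thigh muscle and an optical oxygen sensor. Readings at two detector distances may agree nicely, but both include that layer, whose oxygenation changes less. Both probably make the muscle's oxygen drop look too small.

In a hospital laboratory, two different stains of a blood culture can show nothing, although yeast later grows. Possibly the cells are too sparse or clumped to land in the sampled drops. In both examples, repeating the measurement repeats its sampling problem.

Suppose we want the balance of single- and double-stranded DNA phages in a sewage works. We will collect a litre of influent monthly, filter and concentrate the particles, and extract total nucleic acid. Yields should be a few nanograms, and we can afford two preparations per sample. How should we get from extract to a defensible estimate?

Scarce material invites two ways of copying it, and if both select the same templates, they will concur on a distorted picture. The natural pair is phi29 amplification and single-primer amplification, SISPA. Each sees only what gets primed, much as the sensor sees its light path and the microscope its drop. Single strands may be easier to prime in both, making double-stranded phages seem rare.

In enriched stool, SISPA taken directly from tagged reverse transcription into PCR can return as much single-stranded Microviridae as phi29, without second-strand synthesis. Results are mixed even there, so for sewage this is a suspicion to test. Make one of your preparations a low-input, single-strand-compatible library without preamplification. Add known amounts of single- and double-stranded control DNA before dividing the extract, and trust a preparation's balance only if it returns those controls near their input ratio.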